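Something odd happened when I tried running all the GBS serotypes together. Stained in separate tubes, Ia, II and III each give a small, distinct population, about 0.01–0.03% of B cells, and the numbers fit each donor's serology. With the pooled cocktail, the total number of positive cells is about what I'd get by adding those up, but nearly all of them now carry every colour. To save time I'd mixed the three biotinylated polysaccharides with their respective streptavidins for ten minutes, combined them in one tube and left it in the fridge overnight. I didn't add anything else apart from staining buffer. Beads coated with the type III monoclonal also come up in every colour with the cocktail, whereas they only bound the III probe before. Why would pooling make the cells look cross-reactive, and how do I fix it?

Your probes have almost certainly cross-linked into mixed complexes overnight. Each polysaccharide carries many biotins and each streptavidin has four binding sites, so without a quench, spare sites on one probe capture spare biotins on another. A cell specific for one serotype then picks up all the colours. That explains the unchanged total, and the type III beads confirm that the problem is in the reagent.

Discard the cocktail, since the linkage is effectively irreversible. Assemble each probe separately at your usual ratio for about 30 minutes on ice in the dark. Then add free D-biotin to each, in at least a 100-fold molar excess over streptavidin binding sites, and leave it for another 15 to 30 minutes. The biotin must go in after assembly but before pooling. Store the probes separately, spin them at around 10,000 g or more for five to ten minutes to remove aggregates, and combine the supernatants just before staining. Keeping a few micromolar biotin in the staining buffer gives extra protection. If you use more than one Brilliant polymer dye, add the appropriate stain buffer too.

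Before using more cells, test the new cocktail on the type III beads, alongside the III probe alone and, ideally, beads for Ia and II. Each should show only its own colour. Then run one known donor with pooled and separate stains, expecting the same 0.01–0.03% populations in both. If a little extra colour appears on the beads even with the III probe alone, that is spillover, so correct the compensation or unmixing.

If mixing persists, add the quenched probes sequentially with washes between them, or go back to separate tubes. Directly labelled polysaccharides would avoid the problem altogether if this becomes a routine panel. Your separate-tube results still stand, but don't assign serotypes from the pooled run.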